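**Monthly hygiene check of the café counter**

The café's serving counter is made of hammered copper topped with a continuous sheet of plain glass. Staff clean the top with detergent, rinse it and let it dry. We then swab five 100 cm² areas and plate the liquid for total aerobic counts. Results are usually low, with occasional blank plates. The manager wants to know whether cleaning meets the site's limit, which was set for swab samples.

Use the routine swab procedure. On exposed copper, swabs can yield 100–1,000 times fewer colonies than contact plates, probably because injured cells die during collection and elution. Here the bacteria sit on glass and never touch the metal, so that concern does not apply.

1. Swab each area in two directions with a moist swab, using a sterile template. Consistent coverage makes months comparable.
2. Vortex the tip in a known volume of diluent to release the cells.
3. Plate a measured portion and incubate under the conditions specified for the limit, since these affect what grows. Include an unused swab to reveal contaminated supplies.
4. Calculate CFU/cm² = colonies × (total volume ÷ plated volume) ÷ 100. This accounts for the unplated liquid and the area.
5. Report blank plates as below the value one colony would give, because a blank does not prove sterility.
6. Compare directly with the site limit, which already assumes ordinary swab losses. Accept counts below it, and reclean and resample wherever it is exceeded.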